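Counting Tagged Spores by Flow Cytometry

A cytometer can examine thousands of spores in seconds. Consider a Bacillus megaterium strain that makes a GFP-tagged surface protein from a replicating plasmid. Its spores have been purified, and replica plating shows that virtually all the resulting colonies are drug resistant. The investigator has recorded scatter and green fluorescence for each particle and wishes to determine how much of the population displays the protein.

This question calls for a fusion integrated in single copy at a neutral chromosomal site. Plasmids can yield many dark spores despite marker retention above 99%, because inheriting resistance does not ensure that a fusion is expressed and assembled. Integrants are fainter, but labeling can exceed 90%. Gate spores by scatter, set the fluorescence threshold with untagged spores, and divide positive events by all gated events. Triggering on fluorescence would hide the dark spores. The evidence is limited to one species' exosporium proteins, so compare both constructs and verify faint signals microscopically.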